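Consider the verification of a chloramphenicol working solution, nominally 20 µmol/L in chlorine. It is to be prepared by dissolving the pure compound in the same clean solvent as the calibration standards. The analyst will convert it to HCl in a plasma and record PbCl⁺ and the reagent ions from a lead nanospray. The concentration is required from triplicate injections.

Ordinary external calibration is appropriate. Suppression needs separate measurement when a matrix such as 500 µmol/L glyphosate accompanies the analyte, since reagent ions then dip further at the apex than the PbCl⁺ area falls, and scaling by them overcorrects. This solution contains only analyte in the standards' own solvent, so there is no matrix loss to correct. Plot blank-subtracted PbCl⁺ area against chlorine concentration for the standards, and read the sample's mean blank-subtracted area from that line. Divide by two, since chloramphenicol carries two chlorine atoms, and report the result.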